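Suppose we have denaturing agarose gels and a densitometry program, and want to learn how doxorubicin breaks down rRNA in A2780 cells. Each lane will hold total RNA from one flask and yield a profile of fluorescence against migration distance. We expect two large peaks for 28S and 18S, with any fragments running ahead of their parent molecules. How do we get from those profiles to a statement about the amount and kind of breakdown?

Begin with migration. A denaturing gel sorts RNA by length, so fragments of a few lengths form bands and fragments of many lengths form a smear. It is tempting to equate bands with drug-directed cutting and smears with careless extraction. But length does not reveal what made a fragment. The lane combines the effects of handling, treatment and anything living in the culture, and each needs its own control.

First, isolate handling. Run a ladder and process known-intact RNA with the samples. Neither saw the drug, so if either smears, fix the fault and repeat.

Second, isolate treatment. Use a series such as 1–10 µM doxorubicin over 24–72 hours, with untreated flasks extracted in parallel. Clean A2780 cells give a smear that grows with dose and time while controls remain intact.

Third, and most important, isolate infection. In doxorubicin-treated A2780 cells, Mycoplasma changes that smear to a few sharp bands, by an unknown route. Intact controls and a dose response cannot exclude infection, so the evidence must come from outside the gel. Sample the cultures at harvest and run a Mycoplasma PCR with positive and negative controls.

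Fourth, derive the measure. Because the real response is diffuse, counting only distinct bands would miss it. Use doses leaving more than 5 ng/µL of RNA, load enough to see clearly, and integrate all abnormal signal without subtracting the smear as background.

Ratio = total abnormal area / (28S area + 18S area).

Normalized score = treated ratio / matched untreated ratio.

This describes RNA, and cells can die without a clear rise in it, so measure death by counts and drug-free regrowth.

Finally, let the PCR decide which gels to interpret. If it is negative, use these profiles. If it is positive, repeat the series in never-infected cells, or antibiotic-cured cells that retest negative, and draw your conclusions from the diffuse response that remains.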